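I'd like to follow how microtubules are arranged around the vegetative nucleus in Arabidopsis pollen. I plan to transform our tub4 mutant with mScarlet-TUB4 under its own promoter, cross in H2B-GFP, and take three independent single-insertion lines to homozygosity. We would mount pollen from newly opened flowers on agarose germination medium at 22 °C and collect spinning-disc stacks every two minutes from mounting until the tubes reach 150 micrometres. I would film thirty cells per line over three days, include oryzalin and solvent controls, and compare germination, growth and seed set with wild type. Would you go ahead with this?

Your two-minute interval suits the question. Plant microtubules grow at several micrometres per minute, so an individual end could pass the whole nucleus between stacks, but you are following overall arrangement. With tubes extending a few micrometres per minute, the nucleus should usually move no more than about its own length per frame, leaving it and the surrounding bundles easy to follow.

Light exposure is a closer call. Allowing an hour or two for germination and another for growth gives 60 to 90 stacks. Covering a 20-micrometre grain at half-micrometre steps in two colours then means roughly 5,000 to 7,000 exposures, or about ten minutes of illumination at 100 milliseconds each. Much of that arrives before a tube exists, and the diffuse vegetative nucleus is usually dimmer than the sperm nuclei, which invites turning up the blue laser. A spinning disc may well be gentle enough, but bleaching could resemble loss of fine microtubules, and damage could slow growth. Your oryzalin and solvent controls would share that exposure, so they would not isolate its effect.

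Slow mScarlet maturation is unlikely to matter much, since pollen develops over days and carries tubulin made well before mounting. Having fluorescent tubulin in a cell does not guarantee visible filaments, though. Since much of each film precedes germination, does this marker work in grains as well as tubes? No general principle settles that, and the answer rests on what has been observed experimentally so far. In Arabidopsis, mScarlet-TUB4 can label tube microtubules, but it and other tagged tubulins usually look diffuse in grains, where antibodies reveal arrays. Another isotype or a stronger promoter is unlikely to help.

I would not build these lines as proposed. Use a moderately expressed LAT52::mCherry-MAP4 microtubule-binding domain with your nuclear marker instead. Support for this choice is limited and results vary between laboratories, so examine hydrated, ungerminated grains as well as tubes from the primary transformants. Advance only lines whose filaments resemble immunostained wild type, without extra bundling. When filming begins, leave a distant field unilluminated until the end, and lower the exposure if the filmed cells lag or fade by comparison.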